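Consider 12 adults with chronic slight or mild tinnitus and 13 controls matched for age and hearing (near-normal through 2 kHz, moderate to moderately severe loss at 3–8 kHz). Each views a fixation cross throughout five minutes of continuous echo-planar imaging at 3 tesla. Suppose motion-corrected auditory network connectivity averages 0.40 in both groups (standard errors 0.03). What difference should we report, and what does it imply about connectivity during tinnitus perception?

We should report a difference of 0.00 (standard error about 0.04, 95% confidence interval roughly ±0.09), but this does not establish that connectivity is normal while tinnitus is heard. Continuous echo-planar imaging delivers roughly 70–80 dB even through hearing protection, enough to partly or wholly mask mild tinnitus in many people. High-frequency hearing loss offers little shelter, since much of the noise lies below 2 kHz, where these participants hear well. Both groups receive the noise, but only one has a percept to lose, so masking could erase a real difference. We would need audibility ratings after each run, ideally with quieter or sparse imaging, to draw conclusions about perception.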